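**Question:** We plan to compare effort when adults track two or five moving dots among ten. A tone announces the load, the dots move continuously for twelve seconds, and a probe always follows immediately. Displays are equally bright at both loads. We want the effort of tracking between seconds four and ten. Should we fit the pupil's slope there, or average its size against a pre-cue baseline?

**Best answer:** Light is the usual concern, but your displays are matched. What made me pause is that you are reading a fast process through a slow signal. If the process starts just before the measurement ends, the signal's level has little time to change. That is probably why mean pupil size can miss last-moment preparation for a predictable target, which is better captured by the slope from about 700 ms before onset to 300 ms after.

Your participants, however, will have been working for four seconds when the window opens, and the pupil needs only a second or two to respond. Any load difference will have had time to develop, and two traces holding at different heights could have identical slopes.

Use mean size. Average seconds four to ten, subtract each trial's pre-cue baseline, and compare loads within participants.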